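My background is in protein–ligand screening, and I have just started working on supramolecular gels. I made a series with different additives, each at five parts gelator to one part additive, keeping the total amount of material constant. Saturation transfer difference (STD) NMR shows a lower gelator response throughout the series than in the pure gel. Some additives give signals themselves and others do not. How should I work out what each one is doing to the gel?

Begin by locating each component, because your competition logic does not carry over. A protein offers a fixed set of sites, but fibres can accommodate newcomers by growing. An additive with its own STD may be co-assembling and stiffening the gel, even if it is larger than the gelator and plainly exchanging. Your series could contain stronger, weaker and unaffected gels, all with reduced gelator STD.

First, remake the control at the mixtures' gelator concentration, since your substitution diluted it. When intensities level off, quantify dissolved material using fully relaxed proton spectra and a coaxial standard. The solid fraction is 1 − visible/total concentration.

Second, run carbon-13 cross-polarisation magic angle spinning (CP/MAS) on hydrated samples, as drying would turn solutes solid. Broadened additive resonances point to disordered incorporation. Sharp ones matching pure additive, plus new powder diffraction reflections, mean it crystallised separately.

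Third, collect STD over 0.25–6 seconds, irradiating only the network, perhaps at 0 ppm against a 40 ppm reference. Compute (I₀ − Isat)/I₀, fit STDmax[1 − exp(−kt)], and compare the initial slopes, STDmax × k, to reduce relaxation and rebinding effects.

Now sort the additives. Those with STD and broad CP/MAS peaks are probably incorporated, and may stiffen the gel if solid gelator also increases. Those with only weak STD probably touch the surface and may change little. Those with neither probably remain dissolved. Where free gelator rises, anticipate softening and follow gelation kinetics for impeded nucleation or growth. Absent STD alone cannot exclude incorporation, because exchange may be too slow.

Test your assignments with variable-temperature proton T₁. An incorporated, exchanging additive follows the gelator, its protons sharing similar values until melting, whereas a free one behaves as in solution. Strong negative additive–gelator nuclear Overhauser effects add support.

Finally, measure storage moduli, since this approach is established for very little beyond one gelator. Changes of about 10% in modulus or STD may be noise.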